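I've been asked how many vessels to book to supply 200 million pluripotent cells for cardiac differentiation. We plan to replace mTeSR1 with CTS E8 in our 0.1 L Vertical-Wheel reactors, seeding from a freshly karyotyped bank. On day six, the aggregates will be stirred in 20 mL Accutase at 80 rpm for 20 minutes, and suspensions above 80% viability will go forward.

Chromosomal drift would be the usual worry, but the fresh karyotype covers our starting stock. What bothers me is that our only test follows a rough collection step. Whatever such a step removes goes unexamined, so the output can shrink and still pass. Rinsing seedling roots does this to clumping Bacillus: much of the biofilm washes off, and colony counts describe only what held on.

Our rinse is the stirred digestion. Cells that burst or snag in released DNA never reach the counter. If I book from growth and viability, I could leave the differentiation badly short.

After a medium change, this harvest can lose 30–70% of cells with viability still in the eighties. The same enzyme time unstirred recovers far more, which suggests shear rather than overdigestion.

I'll first run an expendable vessel beside mTeSR1. Before settling, I'll pellet 3 mL, digest it in 1 mL Accutase for 20 minutes at 37°C with occasional flicks, triturate and count. Recovery is the harvested total divided by the vessel total estimated from that sample. I'll book from measured yields, and keep mTeSR1 if recovery falls short.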